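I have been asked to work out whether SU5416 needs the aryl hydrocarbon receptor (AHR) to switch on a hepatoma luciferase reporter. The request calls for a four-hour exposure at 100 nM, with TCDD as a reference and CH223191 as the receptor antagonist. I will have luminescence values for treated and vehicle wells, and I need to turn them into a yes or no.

My instinct is to read "not blocked" as "not AHR," but that fails here. SU5416 is a real AHR agonist whose response at 100 nM can persist under antagonist conditions that suppress 1 nM TCDD. Labs disagree in their results, so I need to see what my own cells do.

I'll stay at four hours and build full curves for both agonists, with and without 10 µM CH223191. I also need antagonist-alone wells and a viability readout. If 1 nM TCDD gets through, I fix the assay. If my SU5416 dose is blocked in healthy cells, the antagonist will serve.

Otherwise I'll compare fold shifts in the curves' half-maximal concentrations. Matching shifts would suggest competition and send me to a lower, blockable dose. A far smaller SU5416 shift would suggest ligand selectivity without proving it.

If inhibition stays feeble, I need cells lacking the receptor. I'll treat AHR-deficient reporter cells, with and without AHR put back, with 3 µM SU5416 or vehicle for 18 hours. If only those with AHR respond, my answer is yes.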